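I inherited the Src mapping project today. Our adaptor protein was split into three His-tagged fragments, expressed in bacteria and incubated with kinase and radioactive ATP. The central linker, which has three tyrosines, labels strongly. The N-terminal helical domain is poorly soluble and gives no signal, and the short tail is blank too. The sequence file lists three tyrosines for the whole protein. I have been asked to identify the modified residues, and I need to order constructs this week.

The routine is to discard the blank fragments and mutate the bright one, which can fail when a domain misfolds in bacteria and conceals a real site. If that poorly soluble helical domain held candidate residues, I would test shorter pieces around them before letting it go.

It holds none, though. Src phosphorylates tyrosine, and all three tyrosines are in the linker. No change of boundaries could uncover an acceptor in either of the other fragments. I can accept both negatives and follow the routine.

I will order three single tyrosine-to-phenylalanine mutants of the linker and the triple mutant. I will assay them beside the wild type, include kinase-dead, tag-only and no-substrate reactions, and compare background-subtracted counts per mole. The triple mutant should lose the signal, and the singles should indicate which positions contribute. If their pattern is ambiguous, I will use mass spectrometry. Since an isolated linker may be more exposed than usual, I will finish by checking the assigned sites in the intact adaptor from cells.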